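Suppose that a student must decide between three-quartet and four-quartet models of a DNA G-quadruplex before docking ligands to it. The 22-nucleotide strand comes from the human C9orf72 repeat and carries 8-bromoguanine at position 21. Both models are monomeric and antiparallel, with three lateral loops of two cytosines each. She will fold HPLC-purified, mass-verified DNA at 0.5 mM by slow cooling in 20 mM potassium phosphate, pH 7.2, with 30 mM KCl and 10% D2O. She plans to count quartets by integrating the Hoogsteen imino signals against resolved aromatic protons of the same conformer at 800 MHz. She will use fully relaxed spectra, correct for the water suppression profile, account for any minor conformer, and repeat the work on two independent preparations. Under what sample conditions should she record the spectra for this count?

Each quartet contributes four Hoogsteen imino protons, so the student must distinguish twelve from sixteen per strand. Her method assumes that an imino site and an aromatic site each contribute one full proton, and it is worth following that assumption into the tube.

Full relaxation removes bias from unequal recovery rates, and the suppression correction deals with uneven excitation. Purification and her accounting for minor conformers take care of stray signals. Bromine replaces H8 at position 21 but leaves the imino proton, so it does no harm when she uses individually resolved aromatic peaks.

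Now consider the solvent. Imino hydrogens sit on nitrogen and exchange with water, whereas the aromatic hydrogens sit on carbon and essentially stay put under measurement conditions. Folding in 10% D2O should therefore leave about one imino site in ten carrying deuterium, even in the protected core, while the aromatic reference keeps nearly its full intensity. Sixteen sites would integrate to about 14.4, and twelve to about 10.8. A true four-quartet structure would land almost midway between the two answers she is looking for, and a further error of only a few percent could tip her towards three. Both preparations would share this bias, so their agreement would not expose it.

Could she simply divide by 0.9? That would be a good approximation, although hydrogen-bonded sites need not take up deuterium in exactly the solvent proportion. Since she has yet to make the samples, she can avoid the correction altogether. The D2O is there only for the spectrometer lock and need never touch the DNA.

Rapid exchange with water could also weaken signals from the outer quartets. Hydrogen bonding usually keeps that slow, but what is stacked on those quartets? Both models have loops made of cytosines, which can pair by sharing a proton. Pairing raises their pKa, possibly close to her working pH. If the pairs gain and lose that proton at an intermediate rate, the neighbouring iminos could become too broad to integrate. She would then risk missing a whole quartet, which is exactly the difference between her models. Cooling might not slow the process enough, whereas changing the pH would push it towards a single state.

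She should fold at pH 7.2 in H2O buffer, with the lock D2O in a coaxial insert, and then titrate that sample without reannealing. She should record near 25 °C from about pH 4.5 to 9, checking that the aromatic fingerprint and conformer proportions persist. Iminos that appear while the fold stays the same would point to local exchange. She should take the count where their intensity is greatest, most likely below pH 6, where loss to water is also slower.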